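When photosynthesis declines in chilled, brightly lit Arabidopsis, it is tempting to blame the cold alone. But the intense flashes used to measure it can inhibit the plants if given more often than hourly, possibly by overloading their electron carriers.

Calcium indicators can mislead in the opposite direction. Slow, sensitive versions, expressed strongly in the mouse dentate gyrus to reveal rare firing, make those neurons more excitable. Weeks later, the animals may have seizures that occasional checks miss.

Each method alters the living activity that it was chosen to follow.

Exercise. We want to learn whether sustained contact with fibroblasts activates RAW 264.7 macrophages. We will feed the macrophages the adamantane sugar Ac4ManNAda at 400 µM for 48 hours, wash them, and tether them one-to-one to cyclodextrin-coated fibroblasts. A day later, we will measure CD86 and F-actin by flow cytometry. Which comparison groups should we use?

Solution. The means of arranging contact is itself a long treatment of responsive cells, whose reaction could be mistaken for the biology under study. The tag matches the flashes or the indicator, and fibroblast contact matches the cold. Against untreated macrophages, contact would look activating even if it did nothing.

That direction comes from knowledge of the reagent. Without cyclodextrin, it elevates CD11b and drives CD86 and F-actin to about lipopolysaccharide-induced levels, though it elicits no nitric oxide. CD86 stays high for at least two days after washing. Free adamantane compounds partly imitate this, unlike the sugar ManNAc, making the tag the probable cause.

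Split one labelled batch among no fibroblasts, unmodified fibroblasts and coated fibroblasts, and judge contact within that set. Separately, culture macrophages with vehicle, amantadine or adamantanecarboxylic acid (up to 800 µM), or ManNAc (2 mM). Credit contact only with the increase above labelled macrophages kept alone.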